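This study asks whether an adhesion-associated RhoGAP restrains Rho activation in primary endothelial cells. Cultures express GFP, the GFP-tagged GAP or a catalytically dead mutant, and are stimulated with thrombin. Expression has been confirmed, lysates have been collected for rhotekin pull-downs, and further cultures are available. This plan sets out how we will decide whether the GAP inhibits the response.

The natural first analysis is to compare RhoA-GTP in the lysates. That comparison risks a false negative, because lysis mixes every pool of Rho. In endothelium, DLC1 can block activation at the basal membrane while total RhoA-GTP rises normally. Our primary outcome will therefore be basal Rho activity in living cells.

**Acquisition.** We will coexpress each construct with dT-2xrGBD, a fluorescent sensor that binds endogenous Rho-GTP, using the lowest level that gives a clear control response. Cells will be seeded at matched density on fibronectin-coated glass. Because the sensor relocates without brightening, isolating the basal plane is essential. We will use total internal reflection fluorescence (TIRF) microscopy with focus lock and a fixed angle, imaging every 10 seconds for 3 minutes before thrombin and 12 minutes afterward.

**Calculation.** Each cell's background-subtracted mean footprint intensity, F(t), will be divided by its prestimulus mean, F0. We will plot F(t)/F0 and compare constructs at 2 minutes across at least three independent experiments. Existing evidence rests on few cells under overexpression, so a pilot will set the sample size.

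**Controls.** Both GFP and the dead mutant are required, since the mutant may act as a dominant negative. GFP-negative neighbors provide an internal reference. Footprint tracking, vehicle addition and an inert membrane marker will check for intensity changes caused by contraction or detachment.

**Decision.** A flattened wild-type trace, with both controls rising by roughly half, will indicate GAP-dependent inhibition. Preserved activation in parallel pull-downs, also blotted for total RhoA, will support a local effect. Adhesion growth or nuclear YAP after thrombin will not count against it.

**Limits.** Normalization erases resting differences, so baseline claims will rely on stress fibers, focal adhesions, traction forces and phospho-cofilin. We will claim neither isoform specificity, which the sensor lacks, nor action at adhesions, since a cytoplasmic GAP domain can also suppress basal recruitment.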